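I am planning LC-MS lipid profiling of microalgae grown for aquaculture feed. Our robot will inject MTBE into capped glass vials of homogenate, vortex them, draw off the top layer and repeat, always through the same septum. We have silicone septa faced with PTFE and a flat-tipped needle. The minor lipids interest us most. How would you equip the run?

An extract can pick up material from every layer of a pierced septum. Your needle will break the facing, letting swirling MTBE leach silicone whose polysiloxane ions can overwhelm minor lipids. Cap with unbacked PTFE discs instead, and expect around a hundred times less of this background. Replace the flat tip, which can core discs, with a conical side-port needle. Although the punctures stay open, extraction works if you chill queued vials to about 4°C and move quickly. Evidence across instruments is thin, so confirm the improvement with blanks that undergo the whole program.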